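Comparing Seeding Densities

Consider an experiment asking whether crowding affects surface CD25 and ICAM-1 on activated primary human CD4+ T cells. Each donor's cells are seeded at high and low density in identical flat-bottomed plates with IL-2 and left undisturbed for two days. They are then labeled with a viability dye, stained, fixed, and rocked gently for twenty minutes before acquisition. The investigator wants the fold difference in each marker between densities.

A hasty report might blame the rocker for dim staining and discard a sound comparison. Agitation is a concern when living, activated CD4+ cells are shaken for days to limit contact. Under those conditions, CD25 and ICAM-1 can decline even in IL-2. Laboratories have had differing results, so investigators who culture cells that way should measure the shift against their own static controls. Here, the cells grew undisturbed and were already fixed when they reached the rocker. Their activation state could no longer change, and the standard analysis applies.

Select single cells that excluded the viability dye, and record each marker's median fluorescence and percent positive. For every donor, calculate log2(low-density intensity/high-density intensity). Average these values, obtain a confidence interval across donors, and raise two to the power of the mean and of each limit to express them as fold differences. Pairing in this way keeps variation between donors from obscuring the comparison.

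Provided that viability is similar in both groups, the result is reported as the effect of seeding density, with no adjustment for rocking.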